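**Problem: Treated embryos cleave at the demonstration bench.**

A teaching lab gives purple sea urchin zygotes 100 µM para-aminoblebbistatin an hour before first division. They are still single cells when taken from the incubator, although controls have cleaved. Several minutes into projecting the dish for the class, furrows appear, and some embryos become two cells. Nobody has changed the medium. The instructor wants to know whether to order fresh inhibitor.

**Likely cause:** The projection lamps may have released the arrest. Strong white fiber-optic illumination can do this in 5–7 minutes, even though the compound is described as photostable. Blocked embryos already have contractile proteins gathered at the equator, which probably explains their quick response. A new bottle would face the same lamps.

**Check:** Glance at treated embryos that never left the dark incubator, using low transmitted light. If they remain undivided, the stock is working. Slightly pinched or binucleate cells still count as blocked. Next, light one drop brightly while a second stays covered at the same temperature. Use a thermometer, as warming has not been ruled out and breakdown of the drug is only inferred.

**Remedy:** Wrap the class culture in foil. Hand out 200–300 µL portions for short, dim looks, and never pour them back. Save full brightness for a deliberate demonstration of recovery. Rehearse with your own equipment, because neither the light needed nor the share of embryos that will finish dividing is established.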